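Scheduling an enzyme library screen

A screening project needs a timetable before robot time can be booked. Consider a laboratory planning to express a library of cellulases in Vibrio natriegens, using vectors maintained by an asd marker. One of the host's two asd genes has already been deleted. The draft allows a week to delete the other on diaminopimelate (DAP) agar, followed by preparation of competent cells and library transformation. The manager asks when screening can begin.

Schedule the introduction of a curable asd helper plasmid ahead of the second deletion, and book the robot once that mutant is verified. The draft depends on an empty host that may never be obtained. Although the evidence is limited, DAP feeding seems not to sustain V. natriegens lacking its own synthesis, perhaps through inadequate uptake. Extra weeks for retries are unlikely to help.

Allow time for four stages in order: installing the helper, deleting the remaining gene, introducing the library and curing the helper. The cells then always have working Asd.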